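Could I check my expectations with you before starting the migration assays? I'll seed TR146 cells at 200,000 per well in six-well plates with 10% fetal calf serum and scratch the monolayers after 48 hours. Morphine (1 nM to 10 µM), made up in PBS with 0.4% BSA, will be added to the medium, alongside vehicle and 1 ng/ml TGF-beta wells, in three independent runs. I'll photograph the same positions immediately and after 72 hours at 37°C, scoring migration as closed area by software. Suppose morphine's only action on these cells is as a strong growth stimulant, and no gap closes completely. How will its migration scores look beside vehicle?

Closed area records how much bare plastic becomes covered, whether by crawling, spreading or the addition of new cells. The first risk is therefore that division contributes substantially during the assay. At a rough doubling time of 24 to 36 hours, 72 hours allows two or three doublings, and nothing here blocks them. A gap roughly 0.5 to 1 mm wide that remains open implies that each edge advances less than about 3 to 7 µm per hour. For comparison, just one doubling of a 200 µm band behind each edge could cover another 400 µm in total if the cells kept their size. Crowding will reduce that figure, but growth is clearly on the same scale as the closure being measured.

The opposing risk is that growth saturates, leaving morphine no room to act. Seeding gives about 21,000 cells per cm², rising to roughly 50,000 to 85,000 by the scratch, so the layer may barely be confluent. Contact inhibition and medium depletion could slow the interior later, but these are carcinoma cells, and those at the wound have free space. Serum at 10% may narrow the advantage, although a strong stimulant should still supply extra cells well before the medium is spent. Since no gap closes, the score itself has no ceiling to hide the difference.

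Morphine will therefore score above vehicle at its growth-stimulating concentrations, appearing to promote migration despite having no direct effect on motility. Neither the vehicle nor the TGF-beta wells can expose this. To separate the two processes, scratch fully confluent layers, block division with a titrated mitomycin C pretreatment in all groups, and read at about 12 to 24 hours, confirming the block by EdU incorporation or cell counts. Under the stated supposition, morphine's advantage should then disappear.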